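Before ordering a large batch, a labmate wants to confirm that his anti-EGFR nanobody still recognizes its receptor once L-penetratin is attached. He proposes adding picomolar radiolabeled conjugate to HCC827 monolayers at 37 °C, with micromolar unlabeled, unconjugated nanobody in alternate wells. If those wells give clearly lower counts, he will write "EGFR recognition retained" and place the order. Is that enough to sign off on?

Have him run the same pair of wells on cells verified to be free of EGFR, preferably an HCC827 knockout. His conclusion depends on whether the fall in counts requires the receptor, and one cell line cannot show that.

With L-penetratin attached, an anti-EGFR nanobody binds appreciably to HEK293 monolayers that are considered receptor-negative, and excess unconjugated nanobody takes away part of the signal at the temperature and concentration ranges he proposes. The conjugate does bind receptor-rich cells considerably more, so recognition may well be intact. But his test of lower counts with blocker is one that nominally negative cells also pass. Nor can he claim that at least the blocked portion is on EGFR, since any displaced off-target binding is included in it.

The revised procedure has five steps.

1. Confirm that the control cells lack EGFR. Cells that are negative only by reputation might carry a little receptor, which would make a fall on them ambiguous.
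2. Assay the conjugate on both lines together, with and without the unconjugated nanobody, using replicates and identical incubations and washes. Labeled nanobody without peptide cannot stand in here, because it barely binds negative cells.
3. Subtract blocked from total binding separately for each line, and compare the two falls.
4. If the knockout's fall exceeds the spread of its replicates, conclude that some blocking is unrelated to EGFR. As a first attempt at allowing for it, calculate the HCC827 fall minus the knockout fall.
5. Record that result as an estimate, together with the uncorrected fall. It rests on equal displaceable background in the two lines and has not been shown to recover true receptor binding.

A clearly greater fall on the parental cells than on their knockout would support retained recognition. For now he should write only "blockable," and hold the order until the two lines have been compared.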